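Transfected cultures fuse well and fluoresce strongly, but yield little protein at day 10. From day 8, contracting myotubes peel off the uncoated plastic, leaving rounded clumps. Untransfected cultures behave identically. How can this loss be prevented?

Coat the dishes and harvest earlier, around day 6 or 7. Contracting myotubes are pulling themselves off bare plastic and taking your protein with them. Since untransfected cultures do the same, the transfection needs no changing.

1. Harvest before peeling begins. Compare soluble protein per dish on days 5, 6, 7 and 8 by Western to find the peak. Widespread twitching or a lifting edge is the cue to collect that day.
2. Provide a matrix. Gelatin at 0.1% for 30 to 60 minutes at 37°C is cheapest and may be enough for an early harvest. Collagen I at 5 to 10 µg/cm² is another economical choice. For longer cultures, I'd use Matrigel diluted about 1:50 to 1:100 in cold medium and left on for an hour at 37°C.
3. Feed gently. Once tubes form, replace half the medium daily with warm medium run down the wall, keeping the aspirator clear of the cells, because one tear can release the whole sheet.
4. Suppress contraction if you need day 10. Tetrodotoxin at about 1 µM blocks the action potentials behind twitching but requires strict toxin handling. The fast skeletal myosin inhibitor BTS, at about 20 to 50 µM, is an alternative. Add either after fusion, and check yield, since inactivity can slow maturation.
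5. If sheets still lift, seed slightly less densely or move to a crosslinked gelatin hydrogel, ideally grooved, which holds myotubes longer than rigid plastic.

One pair of six-well plates will settle most of this. Compare uncoated, gelatin and Matrigel wells, harvesting one plate on day 7 and the other on day 10. If yield is poor even from intact cultures, blot the lysate and pellet to check extraction.

For dishes already peeling, harvest now, and spin down the floating sheets too, as freshly detached myotubes may still hold usable protein. Keep that material separate until you have checked it for degradation.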